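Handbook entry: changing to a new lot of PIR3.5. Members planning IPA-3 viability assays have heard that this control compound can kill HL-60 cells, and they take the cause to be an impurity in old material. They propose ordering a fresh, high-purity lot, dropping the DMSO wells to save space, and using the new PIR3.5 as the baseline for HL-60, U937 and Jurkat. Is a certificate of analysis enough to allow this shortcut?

1. Keep the DMSO wells. PIR3.5 at 20 μM for 48 hours can kill around 90% of HL-60 cells, compared with around 30% for IPA-3, and the cause is unknown. The compound itself is a likely reason, though lot, cell stock or culture conditions could contribute, so purity cannot guarantee a harmless control.

2. Split one culture of each line into DMSO, 20 μM new PIR3.5 and 20 μM IPA-3, and count dead cells at 48 hours. Mild toxicity in one line does not clear another. Include the old lot, if available, to see whether lots differ.

3. Use one density, such as 2×10^5 cells/ml, and check exposure when comparing lines, because equal doses give unequal cell-associated IPA-3. Measure mean fluorescence by flow cytometry after one hour (405 nm excitation, 450 nm emission), subtract the untreated signal and divide by cell volume.

4. Where PIR3.5 kills substantially, do not subtract it or declare IPA-3 nonspecific, since their side effects may differ. Turn to an unrelated PAK inhibitor and genetic depletion.

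5. Approve the new lot only for lines and conditions in which it stays near DMSO.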